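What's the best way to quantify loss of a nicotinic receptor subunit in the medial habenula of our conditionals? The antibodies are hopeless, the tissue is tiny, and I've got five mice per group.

I'd use quantitative fluorescent in situ hybridization with a probe confined to the floxed exon, since the deleted allele may still make a shortened transcript. BaseScope suits targets under about 300 bases, and RNAscope suits longer ones.

Take four to six matched 14 µm fresh-frozen sections per mouse, process both genotypes together, and score signal per cell blind. Outline the ventral habenula using ChAT on adjacent sections. Analyze one mean per mouse; five per group should reveal a large loss. Report each mouse's fraction of negative neurons too, since Cre deletes cell by cell and a mean can't distinguish mosaic loss from uniform reduction.

Depending on the claim, you could add:

- Iodinated epibatidine autoradiography measures assembled receptors, though other subtypes can mask the loss. Include the interpeduncular nucleus, where the axons end.
- Laser capture with exon-specific qPCR gives a bulk figure without the dilution of punches.
- Nicotine-evoked currents in slices test function but need extra mice.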